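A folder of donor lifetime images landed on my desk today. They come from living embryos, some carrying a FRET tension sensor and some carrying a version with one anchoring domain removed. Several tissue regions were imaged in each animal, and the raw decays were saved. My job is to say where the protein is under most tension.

I can't assume the truncated version marks zero force. Such controls usually read shorter than their sensors, but limited evidence shows the reverse for two mouse nuclear envelope sensors. Before subtracting anything, I'll compare means, confirm matching localisation and check that the control stays steady across regions. I'll request donor-only embryos, which should read longest, and Rho-kinase inhibition, which should shorten the sensor's lifetime. Any fast decay is probably autofluorescence, so I'll fix its lifetime from the whole field and report only the slower one. Then I'll rank regions within the full-length sensor.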